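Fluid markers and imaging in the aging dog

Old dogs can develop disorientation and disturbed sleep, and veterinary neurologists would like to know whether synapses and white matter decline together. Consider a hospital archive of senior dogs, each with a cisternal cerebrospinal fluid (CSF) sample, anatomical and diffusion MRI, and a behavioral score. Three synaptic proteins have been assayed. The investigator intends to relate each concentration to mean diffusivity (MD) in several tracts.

A direct regression overlooks how widely dogs differ in ventricular size. A larger fluid space may lower protein concentration by dilution. It may also raise measured MD, because voxels near the ventricles include CSF, whose diffusivity is roughly four times that of white matter. Together these effects can imitate the expected disease relationship. Neither a fractional anisotropy threshold nor adjustment for white matter volume excludes them, so the analysis should proceed as follows.

1. Measure total ventricular volume and intracranial volume on each anatomical scan.
2. Regress ventricular volume on intracranial volume. Divide the residuals by their standard deviation to obtain V, which expresses how large the ventricles are for the head.
3. Plot V against every protein and against MD in every tract. Falling protein and rising MD are the warning pattern.
4. Fit MD ~ protein + age + sex, with other relevant covariates such as breed group. Add V and fit again in the same dogs. This is the decisive step, and it must be done for each protein and tract because their sensitivity may differ.
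5. Report both protein coefficients with confidence intervals, and calculate attenuation as 1 − (coefficient with V / coefficient without V). Lost significance with little attenuation may only mean lower precision.
6. Repeat without the cognitively impaired dogs to see whether they drive the result.

A coefficient that persists indicates an association independent of ventricular size. One that shrinks substantially cannot be distinguished from ventricular enlargement. Since degeneration itself enlarges ventricles, adjustment may have removed true signal.

The supporting evidence is limited and comes from humans, and the mechanism is unproven. Investigators can probe contamination in their own animals by eroding the tract masks, and dilution by normalizing to a reference protein.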